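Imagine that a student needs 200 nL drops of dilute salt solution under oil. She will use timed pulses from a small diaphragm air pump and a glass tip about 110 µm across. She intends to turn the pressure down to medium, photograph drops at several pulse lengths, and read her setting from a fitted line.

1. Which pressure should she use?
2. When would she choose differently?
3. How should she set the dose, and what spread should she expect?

1. She should use medium pressure as planned. Her 200 nL dose is well above the minimum at either medium or full drive.
2. Full drive matters for the smallest drops, about 25 nL, because lower pressure needs longer pulses and roughly doubles that minimum. Even doubled, it does not constrain her.
3. She should size round drops with V = πd³/6 and fit volume against duration within the stable range. Expect a standard deviation near 15%, as at other pressures. She can confirm 200 nL with fresh drops and proceed.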